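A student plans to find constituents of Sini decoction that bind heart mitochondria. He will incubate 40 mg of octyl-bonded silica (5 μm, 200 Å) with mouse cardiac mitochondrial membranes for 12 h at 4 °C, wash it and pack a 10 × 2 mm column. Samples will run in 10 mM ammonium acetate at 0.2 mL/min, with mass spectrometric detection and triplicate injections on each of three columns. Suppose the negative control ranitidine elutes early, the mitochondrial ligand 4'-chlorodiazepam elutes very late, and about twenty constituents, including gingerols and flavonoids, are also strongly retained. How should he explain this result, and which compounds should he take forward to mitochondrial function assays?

It helps to follow a compound from the injector to the detector. It enters in essentially pure aqueous buffer and meets membrane proteins, membrane lipids and whatever octyl surface remains accessible. The mass spectrometer records when it emerges, but cannot tell which of these held it.

Octyl silica is a reversed-phase packing, and water is its weakest eluent. The membranes are unlikely to mask it completely, since vesicles are mostly larger than 200 Å pores, where nearly all the surface lies, and small molecules can reach the octyl chains even through adsorbed lipid. The column holds roughly 20 μL of liquid, which passes in about six seconds, so a retention factor of 100 gives around ten minutes. Gingerols and many flavonoids could readily reach that on uncoated C8 in water. The support alone could therefore explain the whole result. Partitioning into membrane lipid would add further retention that follows hydrophobicity and needs no particular mitochondrial target.

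His controls cannot separate these explanations. Ranitidine is polar and largely charged, whereas 4'-chlorodiazepam is neutral and lipophilic, so they should elute in that order with no mitochondria present. Three columns would simply reproduce the same effect.

He should describe the twenty as compounds retained on membrane-coated C8, most likely largely through hydrophobic interactions, and select none on this evidence alone. He should first run the extract and both controls on identically processed C8 without membranes, and ideally on phospholipid-coated C8, since coating itself changes the support's retention. A lipophilic non-binder would be a better negative control. He can also test whether PK 11195 reduces 4'-chlorodiazepam retention, which would show that its target, TSPO, contributes on the column. The compounds to take forward are those retained beyond the blanks, or displaced by a relevant competitor, and then confirmed to bind mitochondrial membranes without silica, for example by pelleting or equilibrium dialysis.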